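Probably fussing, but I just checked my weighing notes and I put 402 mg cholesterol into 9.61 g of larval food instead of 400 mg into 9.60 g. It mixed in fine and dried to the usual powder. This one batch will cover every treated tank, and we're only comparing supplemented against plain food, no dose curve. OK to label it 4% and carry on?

Yes, label it 4% and carry on. You have 402 mg in a total of 10.012 g, which is 4.02% by weight. That difference is far smaller than the variation in how much each larva eats, and every treated tank gets the same batch anyway. Just leave the actual weights in your notebook.

Since this batch has to last the whole experiment, keep it in small, tightly closed aliquots in the dark at -20 °C to limit oxidation. Let each warm up before opening so the powder stays dry.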